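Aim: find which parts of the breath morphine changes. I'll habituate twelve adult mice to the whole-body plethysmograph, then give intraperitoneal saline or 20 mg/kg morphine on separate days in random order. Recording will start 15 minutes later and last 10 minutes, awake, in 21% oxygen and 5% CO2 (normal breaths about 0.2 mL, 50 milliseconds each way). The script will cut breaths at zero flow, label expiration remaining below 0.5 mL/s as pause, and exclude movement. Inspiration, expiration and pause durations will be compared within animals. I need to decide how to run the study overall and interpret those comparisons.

The plethysmograph turns pressure changes into a flow trace, and zero crossings separate inspiration from expiration. Every expiration must pass below 0.5 mL/s on its way to zero, so could the script invent pauses in normal breaths?

Moving 0.2 mL in 50 milliseconds requires a mean flow of 4 mL/s, with a peak of roughly 6 mL/s. The threshold is under a tenth of that peak, so a normal tail spends roughly one to a few milliseconds below it. Even a smooth expiration three times as long would spend only about 12 milliseconds there. That is small beside a sustained pause of many tens of milliseconds or more, and the saline sessions show each animal's baseline. The threshold is suitable.

I'll run the study as planned, leaving a few days between sessions and keeping time of day, calibration and movement exclusion consistent. The 5% CO2 should keep control breathing fast and regular. For each mouse and treatment, I'll take the mean inspiration, expiration excluding pause, and pause durations, then report paired differences with confidence intervals, using twelve animals as the sample size.

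I expect morphine to slow breathing mainly through longer inspiration and an added end-expiratory pause, with less change in the main expiratory phase. A substantial increase in pause means real extra time with little or no airflow. Because the three durations sum to the breath period, their changes will show how much each contributes to the slowing.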